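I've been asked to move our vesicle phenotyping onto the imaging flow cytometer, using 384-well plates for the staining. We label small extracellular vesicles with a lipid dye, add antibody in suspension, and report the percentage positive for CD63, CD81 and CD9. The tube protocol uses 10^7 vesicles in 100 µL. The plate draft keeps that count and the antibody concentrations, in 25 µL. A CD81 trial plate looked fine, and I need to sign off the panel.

Signing off now could leave us reporting about a quarter of our usual CD63 percentage. CD81 and CD9 can tolerate a smaller reaction while CD63 suffers, even with doubled antibody. That evidence is narrow, so I'll check our own reagents. For each marker, I'll compare 25 and 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating on concentration-matched isotypes. I'll accept a condition only when extra volume, extra antibody and fewer vesicles all leave the percentage unchanged. The plate may work with 2.5 × 10^6 vesicles, provided it matches the tubes.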